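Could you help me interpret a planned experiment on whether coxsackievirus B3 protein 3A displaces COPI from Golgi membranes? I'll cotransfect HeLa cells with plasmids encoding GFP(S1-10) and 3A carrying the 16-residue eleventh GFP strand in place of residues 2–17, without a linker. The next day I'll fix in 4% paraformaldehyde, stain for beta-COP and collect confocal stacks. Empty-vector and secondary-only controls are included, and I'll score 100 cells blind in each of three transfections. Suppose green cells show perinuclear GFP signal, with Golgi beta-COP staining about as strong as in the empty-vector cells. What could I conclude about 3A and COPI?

The detail that matters is the loss of residues 2–17. The N-terminal region of 3A is needed to bind GBF1, the exchange factor that activates Arf1 to recruit COPI, and that interaction is how 3A causes COPI to leave membranes. A small tag is often harmless, but yours replaces sequence required for the very activity you are measuring. The C-terminal hydrophobic anchor remains, so the protein can still reach membranes and give convincing perinuclear fluorescence while being unable to interfere with GBF1.

Normal beta-COP staining is therefore what I would expect from this construct even if native 3A displaces COPI efficiently. You could conclude only that this altered protein does not detectably displace it. Blind scoring and your two controls cannot reveal an inactive construct.

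Keep the full 3A sequence and insert the strand near the extreme N-terminus, for example after residue 2. Compare it, with and without GFP(S1-10), against untagged 3A identified by antibody or a cotransfection marker. A brief brefeldin A treatment will confirm that your staining detects COPI loss.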